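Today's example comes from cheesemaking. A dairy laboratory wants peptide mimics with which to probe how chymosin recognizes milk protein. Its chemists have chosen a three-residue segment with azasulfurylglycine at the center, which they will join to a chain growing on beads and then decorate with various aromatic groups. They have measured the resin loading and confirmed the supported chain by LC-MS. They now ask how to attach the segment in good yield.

A coupling can consume every amine on a resin while delivering only a third of the fragment. When this segment is activated with hydrogen on its sulfonyl-bound hydrazide nitrogen, it can break, and transfer of the first residue alone may dominate. A Kaiser test cannot see the difference.

So we cover that nitrogen beforehand. Take the N-terminal Alloc tripeptide tert-butyl ester and install Fmoc with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane, for an hour at 0 °C and 18 hours at room temperature. Purify it, then expose the acid with 1:1 TFA/dichloromethane for 90 minutes. Couple for 18 hours in DMF with 1.25 equivalents each of acid, diisopropylcarbodiimide and HOBt, and cap with acetic anhydride. Now 20% piperidine in DMF uncovers the nitrogen for alkylation, while Alloc keeps the chain end blocked.

We know this behavior from just one peptide family, so cleave a few beads and let LC-MS tell you whether all three residues arrived.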